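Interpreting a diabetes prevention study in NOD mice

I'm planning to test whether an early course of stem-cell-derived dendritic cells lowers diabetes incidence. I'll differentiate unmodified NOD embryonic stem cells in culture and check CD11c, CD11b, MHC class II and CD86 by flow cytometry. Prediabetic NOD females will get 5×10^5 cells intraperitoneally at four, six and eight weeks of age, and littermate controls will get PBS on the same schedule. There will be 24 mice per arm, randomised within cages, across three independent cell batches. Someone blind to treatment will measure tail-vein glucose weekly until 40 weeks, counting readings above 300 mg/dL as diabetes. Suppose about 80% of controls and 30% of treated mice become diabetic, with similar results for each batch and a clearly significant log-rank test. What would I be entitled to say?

Dendritic cell differentiation takes weeks in conditions that do not maintain pluripotency, and your flow panel checks what each batch has become. Could leftover stem cells explain the protection? In a predominantly dendritic preparation, a small, variable remnant would have to suppress autoimmunity powerfully and similarly in all three batches, which is unlikely.

With randomised littermates and blinded readings, you can say that three early doses of your stem-cell-derived dendritic cells reduced diabetes incidence by 40 weeks in female NOD mice from about 80% to 30% compared with PBS. That is 50 percentage points, or roughly a 60% relative reduction. Report it with the Kaplan-Meier curves, confidence interval and flow profiles.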